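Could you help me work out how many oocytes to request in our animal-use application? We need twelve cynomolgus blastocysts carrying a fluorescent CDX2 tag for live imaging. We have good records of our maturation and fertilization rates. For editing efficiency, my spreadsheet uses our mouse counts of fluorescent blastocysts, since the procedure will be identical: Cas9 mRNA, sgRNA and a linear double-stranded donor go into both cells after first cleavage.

Counts like yours arise when a cell repairs the Cas9 cut from the donor and the embryo then survives to blastocyst. That repair depends on species and stage. Two-cell injection helps in mice but appears much worse than zygote injection in cynomolgus, and four cells is worse still, so your spreadsheet could leave you short.

1. Rewrite the protocol for injection of 1–3 pl into zygotes showing two pronuclei.
2. Restrain competing end joining by supplementing the mix with CasRx mRNA at 100 ng/µl and three or four guides to POLQ transcripts, each at 50 ng/µl.
3. Request a pilot of at least three collections, each divided between POLQ and control guides. Monkey evidence is too sparse to supply a CDX2 rate. Verify knockdown by quantitative RT-PCR and sequence both junctions.
4. Calculate y, the confirmed positive blastocysts per injected zygote, for the better condition.
5. Budget 12/(f × y) oocytes, where f is the fraction of retrieved oocytes that become injectable zygotes. This gives twelve on average, so allow a margin for variation between collections.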